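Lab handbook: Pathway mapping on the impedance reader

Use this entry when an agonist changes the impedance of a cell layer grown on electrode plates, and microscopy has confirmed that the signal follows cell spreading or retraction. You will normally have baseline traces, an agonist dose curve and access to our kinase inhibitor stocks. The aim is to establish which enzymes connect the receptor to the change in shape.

Two drugs that flatten the trace may do so through one shared off-target. Replicates, viability and reduced substrate phosphorylation cannot reveal this, because a drug can inhibit its kinase while stopping the response elsewhere. Design the first run as follows.

1. List each compound's off-targets at your working concentration and mark overlaps. Go6983 and LY294002 both reportedly affect L-type calcium channels, so they can falsely implicate PKC and PI3K together.
2. Give every inhibitor a chemically unrelated partner, which is less likely to share its side effects. Match LY294002 with wortmannin at up to 1 µM. This step matters most, so drop pathways before dropping partners.
3. Block the shared off-target with two drug classes to see whether that alone stops the response. Use nifedipine and diltiazem separately, unless your cells lack functional L-type channels.
4. Titrate each drug with and without agonist, since drugs can shift the baseline themselves. Be suspicious if flattening the trace takes far more drug than inhibiting the kinase.
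5. Apply activators alone, including those of the receptor's canonical pathway, such as forskolin and 8-bromo-cAMP for cAMP signalling. These test sufficiency rather than necessity. PMA tests PKC but misses the atypical isoforms.
6. Verify that ineffective drugs stayed active for the whole recording. Wortmannin decays in medium, so replenish it and check phospho-Akt in parallel wells.
7. Score another output, such as gene induction, separately. If it survives, the receptor is probably still signalling and the pathway branches.

Record a kinase as required only when independent perturbations agree. If the partner suppresses the kinase but spares the response, the first hit was probably off-target. With one inhibitor, record drug sensitivity only.

Channel blockers have their own off-targets at high doses. Before crediting the channel, knock it down and measure whether the kinase inhibitors reduce calcium entry.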